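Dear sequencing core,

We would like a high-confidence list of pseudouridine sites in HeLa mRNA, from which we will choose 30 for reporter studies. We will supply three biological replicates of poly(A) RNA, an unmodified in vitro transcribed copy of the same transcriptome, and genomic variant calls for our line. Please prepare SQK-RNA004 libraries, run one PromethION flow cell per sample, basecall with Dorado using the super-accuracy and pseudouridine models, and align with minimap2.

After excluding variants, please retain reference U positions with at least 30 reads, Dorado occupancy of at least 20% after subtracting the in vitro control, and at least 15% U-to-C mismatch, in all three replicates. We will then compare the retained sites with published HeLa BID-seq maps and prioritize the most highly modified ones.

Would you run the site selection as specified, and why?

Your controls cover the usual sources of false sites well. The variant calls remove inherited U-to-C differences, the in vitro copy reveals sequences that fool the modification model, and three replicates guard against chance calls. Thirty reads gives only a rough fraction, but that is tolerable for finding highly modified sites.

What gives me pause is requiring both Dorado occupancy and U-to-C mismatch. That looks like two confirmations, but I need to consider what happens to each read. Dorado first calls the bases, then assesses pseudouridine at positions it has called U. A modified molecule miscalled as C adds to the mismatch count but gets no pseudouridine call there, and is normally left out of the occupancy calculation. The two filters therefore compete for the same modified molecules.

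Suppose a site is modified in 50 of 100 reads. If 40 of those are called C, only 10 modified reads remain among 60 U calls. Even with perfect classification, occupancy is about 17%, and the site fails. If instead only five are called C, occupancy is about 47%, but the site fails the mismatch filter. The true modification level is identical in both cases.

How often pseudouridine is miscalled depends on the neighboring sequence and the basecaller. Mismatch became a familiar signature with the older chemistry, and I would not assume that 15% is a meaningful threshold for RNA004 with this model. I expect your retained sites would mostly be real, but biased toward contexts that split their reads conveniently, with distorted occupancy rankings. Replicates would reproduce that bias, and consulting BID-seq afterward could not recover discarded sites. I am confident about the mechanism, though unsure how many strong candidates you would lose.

Does a C call deserve any weight in the selection, then? It is only a basecalling or alignment discrepancy, and it does not identify pseudouridine. Mismapped reads, a missed variant or another modification could produce it, and the in vitro control would not remove all of those. Counting such reads as modified could push false sites up your ranking. Meanwhile, if RNA004 usually reads pseudouridine as U, little occupancy is lost to miscalls, and the larger danger is rejecting strongly modified sites for having too few errors. Results vary between laboratories, so look at how many known HeLa sites in your data fall below 15%.

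My advice is to remove the mismatch criterion and leave the rest of the request unchanged. Score each site by Dorado occupancy minus the in vitro background, with mismatch reported only as an annotation. Positions with many C calls but little Dorado signal remain unresolved and should stay off the list. Take the 30 reporter candidates from the sites with the highest corrected occupancy that BID-seq also supports.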